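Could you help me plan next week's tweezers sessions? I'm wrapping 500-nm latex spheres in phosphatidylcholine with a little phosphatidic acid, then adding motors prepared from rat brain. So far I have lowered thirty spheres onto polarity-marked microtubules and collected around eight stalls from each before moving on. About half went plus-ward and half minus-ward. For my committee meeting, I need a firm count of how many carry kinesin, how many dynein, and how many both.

The natural move is to record longer and wait for an opposite stall. That adds little, because roughly nine tenths of each sphere is out of the microtubule's reach and probably stays there. Membrane fluidity is no guarantee either, since motors may diffuse through the contact patch faster than they bind. Spend your sessions on new orientations instead.

Give each sphere about 45 seconds to become active and log several stalls. Pull it well clear of the microtubule and coverslip, shutter the trap for a moment, and keep watching while it tumbles. Retrap that sphere and bring it back to the same microtubule.

Call it "both" as soon as it has stalled clearly each way. Otherwise, complete six active placements. With your even split, the chance of overlooking a motor after n placements is 2 × 0.5ⁿ, or about 3% at six, provided the spheres are alike and placements independent.

Show your committee the number of placements behind every assignment. Your existing thirty each count as one trial, so label them only by the direction observed.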